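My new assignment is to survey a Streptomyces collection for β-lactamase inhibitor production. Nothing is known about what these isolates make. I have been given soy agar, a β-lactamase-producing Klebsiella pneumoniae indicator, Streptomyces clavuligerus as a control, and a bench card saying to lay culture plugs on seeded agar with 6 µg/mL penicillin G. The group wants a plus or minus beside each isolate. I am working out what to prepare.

What would a minus actually mean? The card's dose is suited to plentiful clavulanic acid, and my unknowns may make something feebler. If they block only part of the enzyme, the remainder could destroy that small amount of penicillin and leave a perfect lawn. S. clavuligerus would look splendid all the while, so I would get no warning.

I therefore need three times the plates: one set without penicillin, one at 6 µg/mL and one at 60 µg/mL, where partial inhibition has a better chance of stopping growth. Plugs from the same culture, about a week old, will go on each.

The top dose has not been widely validated, so I should first see whether our indicator grows evenly on it, including around sterile plugs. If it thins, I'll titrate and take the highest concentration it tolerates. I'll also ask around for a weak producer to use as a control.

My table needs four categories. They are antibiotic activity (clears without penicillin, inhibitor unresolved), candidate (needs penicillin, either dose works), weaker candidate (needs 60), and not detected under the recorded conditions. Both kinds of candidate then get a nitrocefin test.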